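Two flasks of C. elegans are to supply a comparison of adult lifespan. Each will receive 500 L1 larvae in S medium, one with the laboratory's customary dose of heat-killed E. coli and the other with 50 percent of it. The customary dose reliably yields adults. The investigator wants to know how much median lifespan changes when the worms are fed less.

An adult lifespan is observed only if a larva matures. Let R be the customary ration and T the minimum for maturation. Dilution by a factor d yields adults only when d ≤ R/T. Normal growth establishes merely that R/T ≥ 1. Heating apparently raises T: the ratio can be thirty or more with live food but below two with killed food, though evidence is sparse. Halving can thus produce arrested dauers. Therefore, rear both groups at R and dilute after washing the adults, unless a pilot shows nearly all larvae maturing at R/2.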